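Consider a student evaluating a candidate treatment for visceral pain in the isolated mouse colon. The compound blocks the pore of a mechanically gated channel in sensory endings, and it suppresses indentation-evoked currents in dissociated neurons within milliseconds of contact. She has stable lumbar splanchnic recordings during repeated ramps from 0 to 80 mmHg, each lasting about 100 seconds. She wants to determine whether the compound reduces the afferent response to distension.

The natural first choice is to repeat the same ramps in the presence of the compound, and here that choice is correct.

Short ramps can mislead when a drug acts on neuropeptide release or signalling. They appear to recruit too little substance P, so such drugs call for about 10 minutes of filling to 120 mmHg, referenced to a mild 40 mmHg ramp. This compound, however, blocks the channel that converts stretch into current. That process operates during even a short distension and does not wait for peptide to accumulate.

The student should therefore keep her protocol. With contractions suppressed by atropine and nifedipine at 10 µM each, she records stable baseline ramps, equilibrates the tissue with compound, and repeats the stimulus. Time-matched vehicle preparations account for drift. She subtracts resting discharge, expresses firing relative to the pretreatment peak increase, and compares the pressure-response curves. She also checks compliance, since altered wall stiffness could change firing by itself. Longer filling would expose the tissue to extreme pressure without helping to answer her question.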